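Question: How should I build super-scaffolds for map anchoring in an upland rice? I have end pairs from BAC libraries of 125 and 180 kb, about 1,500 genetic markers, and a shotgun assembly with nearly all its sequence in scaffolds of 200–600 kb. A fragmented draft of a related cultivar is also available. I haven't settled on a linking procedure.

Best answer: Going from shotgun scaffolds to BACs can mean a big jump in scale, so I checked your sizes. Links much longer than the pieces leapfrog them, creating interlaced chains that each record the others' sequence as gaps. With 30 kb scaffolds, your libraries would do just that, however dense the ends, and you would need the relative's draft to establish local order beforehand.

Leapfrogging requires scaffolds small enough to fit inside an insert, however. Nearly all your sequence is in pieces longer than either insert, so a pair leaving one of them lands in the next. You have already covered the intermediate scale and can leave the other cultivar out.

Go straight to the BACs. Use the 125 kb library and then the 180 kb library, require at least two consistent pairs for each join, and anchor the resulting super-scaffolds to your markers.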